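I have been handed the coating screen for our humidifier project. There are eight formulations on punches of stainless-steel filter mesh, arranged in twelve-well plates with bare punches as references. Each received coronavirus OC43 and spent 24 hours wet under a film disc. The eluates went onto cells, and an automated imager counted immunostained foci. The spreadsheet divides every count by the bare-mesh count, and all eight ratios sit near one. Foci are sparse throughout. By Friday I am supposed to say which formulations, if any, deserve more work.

What does a ratio of one tell me? It says that coated and bare mesh return equal amounts of virus. Both might be inert, or both might be active. Steel filter alone can take some four or five log off recoverable OC43 in a day of wet contact, and counting foci by camera does nothing to fix that denominator. With so few foci, I cannot reject anything yet.

I chiefly need an inert surface that waits just as long as the mesh. A starting titre alone would leave ageing and the metal's effect mixed together. I will rerun with at least three empty sterile plastic dishes, using identical inoculum, film, incubation and elution. I will also elute bare punches immediately.

Next I will turn counts into mean log₁₀ titres per cm², calling the immediate sample U₀, the plastic P, the bare mesh U and each coating C. My table will show U₀ − P as background loss, P − U as the mesh effect, P − C as the whole article's effect and U − C as the improvement over mesh.

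If U and P agree and are well above detection, my inherited comparison is adequate. If both are nearly gone, I need a shorter incubation. If P is high and U is low, I need conditions in which the mesh does little.

For that, I will spot 75 µL onto 2.5 cm coated and bare squares and onto plastic, let the drops dry uncovered in the safety cabinet for around three hours, then elute and titrate. Provided U tracks P, I can credit U − C to each formulation. I must verify this, since little is known about other meshes.

My summary should flag P − C as nonstandard and possibly due in part to uncovered steel. I will write "reduction in recoverable virus", because mesh may hold virus as well as inactivate it.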